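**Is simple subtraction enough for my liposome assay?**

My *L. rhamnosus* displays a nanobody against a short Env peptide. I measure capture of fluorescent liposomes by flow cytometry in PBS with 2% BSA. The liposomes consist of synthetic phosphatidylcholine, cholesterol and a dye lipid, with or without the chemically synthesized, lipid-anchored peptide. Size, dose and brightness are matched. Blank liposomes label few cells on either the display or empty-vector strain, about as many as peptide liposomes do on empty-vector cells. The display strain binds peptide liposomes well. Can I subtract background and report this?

Yes, you can. A blank particle becomes suspect when it has budded from a producer cell. Env-deleted particles made that way retain cellular glycoproteins, which probably attach to lectins on lactobacilli. They can stick more than their Env-bearing counterparts and so inflate the background. In that setting, 50 mM methyl-α-D-mannopyranoside is added during binding to compete for the lectins.

Your liposomes are assembled from defined lipids and a synthetic peptide, so they carry no glycoproteins. A competing sugar would have no particle glycans to displace. Your three negative combinations also agree, as they should when the blank represents background fairly.

Keep your present buffer. Apply one fluorescence gate to all tubes, then subtract the percentage of positive empty-vector cells from the percentage of positive display cells, both with peptide liposomes. Subtracting the blank-liposome value should give nearly the same answer. Show all four values, with their variation across independent cultures, and stain the display tag separately so that readers know what fraction of cells could have captured anything.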